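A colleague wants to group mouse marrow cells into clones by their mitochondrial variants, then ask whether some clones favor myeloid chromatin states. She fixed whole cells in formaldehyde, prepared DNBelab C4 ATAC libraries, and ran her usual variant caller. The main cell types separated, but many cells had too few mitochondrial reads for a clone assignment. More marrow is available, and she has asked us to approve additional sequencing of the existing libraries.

The money would be better spent first on a new preparation. Clone assignments depend on mitochondrial depth, because a variant that goes unsampled can look absent. Formaldehyde recovers mitochondrial fragments poorly on C4, possibly because protein–DNA crosslinks impede amplification after encapsulation. Extra sequencing keeps paying for that low share. With methanol, roughly half of marrow fragments can be mitochondrial.

She should suspend fresh, washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes. After pelleting at 300 × g for 5 minutes at 4°C and rinsing in cold PBS, she should permeabilize for 10 minutes on ice in buffer containing 0.1% NP-40 without Tween-20 or digitonin. Three washes precede tagmentation.

The advantage has not been widely tested, so a small run should confirm mitochondrial coverage, transcription start site enrichment and several thousand unique nuclear fragments per cell. She can then call variants against a reference with nuclear mitochondrial copies masked. Any clone resting on a very rare variant still needs validation with a sensitive independent assay.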